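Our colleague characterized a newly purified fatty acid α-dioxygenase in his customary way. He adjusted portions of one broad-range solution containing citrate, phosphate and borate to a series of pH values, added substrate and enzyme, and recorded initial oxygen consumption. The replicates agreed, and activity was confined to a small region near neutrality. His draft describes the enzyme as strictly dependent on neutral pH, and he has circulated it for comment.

The claim is premature, because all the measurements share a possible inhibitor. Purified enzymes of this family can perform poorly in phosphate. Its effect need not be equal across the range, and it may push otherwise healthy rates below detection. Neither close replicates nor rescaling would reveal that.

He should rebuild the curve using one buffer at a time, at 0.1 M. Acetate serves up to pH 6, Tris–HCl covers 7 through 9, and glycine–NaOH covers 9 through 10. Substrate, detergent and temperature should stay fixed, with pH checked before and after reaction. The figure should distinguish the buffers, especially where they meet at pH 9.

The most direct check is to add rising concentrations of phosphate to a Tris assay at pH 7, keeping pH and ionic strength matched. A decline exceeding replicate variation disqualifies the original solution. This matters because sensitivity is documented for only a few homologues. Sulfonate substitutes need the same check, as PIPES, HEPES and MOPS may inhibit and MES is unvalidated.

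He can keep his conclusion if the narrow peak persists in two acceptable buffers.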